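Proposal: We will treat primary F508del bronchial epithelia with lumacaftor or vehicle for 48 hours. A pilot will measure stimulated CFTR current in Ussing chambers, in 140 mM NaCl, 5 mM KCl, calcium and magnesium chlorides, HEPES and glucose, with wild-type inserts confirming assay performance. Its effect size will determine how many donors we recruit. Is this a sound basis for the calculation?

Review: Your donor number will inherit any bias in the pilot, whose bath offers fuel and little else. When a supporting ingredient is scarce, output can be capped even while a reassuring indicator looks normal. Ammonia-oxidising archaea, for example, can keep making nitrite after growth has stopped, probably because their protective pyruvate is spent.

Your reassuring indicator is the wild-type insert, and your scarce ingredient is phosphate. Its absence leaves wild-type current apparently untouched but cuts lumacaftor-rescued airway current about 2.5-fold, probably because sodium-coupled phosphate uptake helps the mutant channel open. You would understate rescue, even as a percentage of wild-type, and might recruit needlessly or abandon the project.

Please pilot with 1.24 mM K₂HPO₄ plus 2.4 mM KH₂PO₄ replacing the KCl in both baths. Leave the apical sodium in place, as the effect depends on it. Set pH 7.4 at 37°C and look for precipitate. Calculate donor numbers from those CFTRinh-172-sensitive currents, rather than scaling up phosphate-free values, and keep that solution for the full project.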